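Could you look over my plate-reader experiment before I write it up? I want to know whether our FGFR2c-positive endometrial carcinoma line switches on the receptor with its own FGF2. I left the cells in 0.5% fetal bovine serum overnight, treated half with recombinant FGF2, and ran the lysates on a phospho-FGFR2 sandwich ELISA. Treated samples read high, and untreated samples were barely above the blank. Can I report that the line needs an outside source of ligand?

Not yet. Repeat the ELISA on cells kept in 10% serum. A night in low serum can reduce the cells' own FGF2 while leaving the receptor responsive, so your positive control would work even if you had shut down an autocrine loop. That loss happens before lysis and would affect any instrument.

1. Grow the line for about 48 hours in 10% serum, to 60–70% confluence. Wash, then refeed your main plates with 10% serum and a parallel set with 0.5% for 16 hours.
2. Treat both sets for the last 30 minutes with vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM of the FGFR inhibitor infigratinib, or FGF2 plus inhibitor. Keep 5 µg/mL heparan sulfate in all wells.
3. Lyse with phosphatase inhibitors, load equal protein, and express phospho-FGFR2 relative to total FGFR2.
4. Measure FGF2 at both serum levels, using lysates from wells that received no recombinant ligand.

Cellular FGF2 together with a high basal reading that infigratinib lowers would fit a loop, even if extra ligand adds little. If ligand and basal reading both drop in low serum while the stimulated reading holds, your first protocol probably hid the activity.

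Serum may contain activators too, so see whether the signal outlasts a wash and 30 minutes in low serum. Identify the ligand by comparing neutralizing anti-FGF2 with matched IgG in full serum, choosing a species your detection reagents do not recognize. Try 25 µg/mL overnight and titrate, as that dose is borrowed from organoid growth work. Then knock down FGF2 to establish its source.

The evidence for this effect rests on one endometrial line, and labs using other cell types have mixed results, with some FGF loops persisting without serum. Let your paired plates decide. If FGF2 holds up in 0.5% serum, you can keep that cleaner condition.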